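Purified StayGold monomers glow brightly enough to suggest turning down the laser. In young zebrafish, for unknown reasons, they only match or trail the protein mNeonGreen, so the images come out underexposed.

Similarly, a culture-adapted avian reovirus gives plentiful viral sequencing reads, possibly through higher titer. Field isolates prepared identically give few, so runs planned from that control fall short. Both forecasts assume that the new subject resembles the calibration subject.

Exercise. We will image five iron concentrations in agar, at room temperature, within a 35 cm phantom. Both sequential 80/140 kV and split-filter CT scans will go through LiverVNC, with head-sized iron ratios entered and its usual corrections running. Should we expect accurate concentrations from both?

Solution. A borrowed calibration again imposes one subject's behaviour on another. Iodine corresponds to the purified protein or adapted virus, because the software's size correction assumes iodine's beam hardening. Iron could be overcorrected and its concentration misreported, although that is only a suspicion.

The known case is calcium. At abdomen size, sequential scans leave some unsubtracted and read roughly 20% low, while split-filter values can hit either end of the scale. The dual-energy ratio itself can climb with size in the first mode and drop in the second, so predict no sign for iron yet. In each mode, measure the slope of low-energy against high-energy HU at 20 and 35 cm. Then disable the iodine correction, and calibrate with the 35 cm slope and agar-matched basis materials.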